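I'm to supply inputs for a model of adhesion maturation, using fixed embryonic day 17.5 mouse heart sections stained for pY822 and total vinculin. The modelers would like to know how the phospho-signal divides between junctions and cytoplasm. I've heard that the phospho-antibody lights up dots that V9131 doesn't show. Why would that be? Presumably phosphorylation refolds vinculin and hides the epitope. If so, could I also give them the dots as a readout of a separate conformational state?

The pattern itself is established. In developing mouse heart, pY822 is largely in cytoplasmic dots and the monoclonal marks adhesions. The dots vanish in Y822F newborns, so they require that residue.

My explanation is only one candidate, though. The dots could instead contain too little vinculin to see next to bright adhesions, or a fragment missing the epitope. I therefore can't call them a conformational state.

Fortunately, the measurement is the same under all three explanations. A V9131 mask would drop much of the cytoplasmic signal and hand the model an inflated junctional share, so I need entire cells.

I'll run age-matched homozygous Y822F sections, single stains and a no-primary control, and take my threshold from the negatives. On thin confocal projections, I'll outline whole myocytes and use N-cadherin to separate junctions from cytoplasm. Each compartment's share will be its summed, background-corrected pY822 signal above threshold divided by the whole-cell sum.

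I'll send those two shares, described as the distribution of pY822 staining, and leave conformation out of the inputs.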